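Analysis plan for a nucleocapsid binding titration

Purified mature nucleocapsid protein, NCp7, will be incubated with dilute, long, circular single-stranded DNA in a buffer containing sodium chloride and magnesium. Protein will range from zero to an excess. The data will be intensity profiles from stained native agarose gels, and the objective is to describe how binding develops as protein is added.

The decisive detail is that the substrate is a long, dilute, single-stranded circle in magnesium. NCp7 can tighten such a coil enough to overcome the slowing caused by added mass and lost charge. Measuring retardation alone would therefore classify nearly saturated DNA as unbound.

1. Every lane will be labelled with its absolute concentrations and its protein-to-nucleotide ratio, taking 1 ng/µL DNA as about 3 µM nucleotides. The same ratio can give different products at different concentrations.
2. Profiles will extend from the well to beyond the free band. Accelerated DNA will be scored as compact complex, with the greatest mobility expected near one protein per 8–10 nucleotides.
3. Discrete slower bands will be scored as probable coating. Unmoved bands will be interpreted against the full series.
4. Smears and well retention will be reported as aggregation, the later fusion of compact particles. Higher concentration, excess protein, low salt, omitted magnesium and linear contaminants all favour it.
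5. Assignments will be tested by diluting protein and DNA together, which should favour the fast species, and by looking for individual particles with atomic force microscopy.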